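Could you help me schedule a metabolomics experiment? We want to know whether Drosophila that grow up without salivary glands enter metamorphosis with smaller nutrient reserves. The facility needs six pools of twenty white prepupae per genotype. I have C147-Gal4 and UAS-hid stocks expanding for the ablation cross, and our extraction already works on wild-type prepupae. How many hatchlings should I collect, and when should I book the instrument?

Hold the booking until you have changed drivers, because this cross will probably give you nothing to extract. With UAS-hid, C147 leaves no surviving larvae, as do AB1, T155 and 34B. Expression in vital tissues is the likely reason.

Order GawB-derived hsp70-Gal4 and never heat-shock it. It is constitutively active in larval salivary glands, so it can remove them while permitting pupariation.

1. Verify gland-only expression in each instar with UAS-nuclear-GFP.
2. Cross the driver to a stock carrying UAS-hid and that reporter, alongside reporter-only controls.
3. Rear both at 25°C on fresh, moist paste made from roughly equal parts dry yeast and water. Always stay below 30°C, since heat can induce Gal4 everywhere.
4. Confirm that glands are missing only in the hid animals.
5. In a pilot, record pupariation times and the fraction p of hatchlings that pupariate.

You need at least 120/p hatchlings per genotype, using the lower confidence limit for p. Survival rates and developmental delay are not established, so book the instrument from your pilot's timing.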